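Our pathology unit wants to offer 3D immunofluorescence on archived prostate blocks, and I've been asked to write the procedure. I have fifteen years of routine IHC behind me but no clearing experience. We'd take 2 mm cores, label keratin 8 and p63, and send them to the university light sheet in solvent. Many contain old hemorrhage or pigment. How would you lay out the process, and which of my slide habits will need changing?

I'd base the procedure on iDISCO+, adding dewaxing, quenching and retrieval and finishing in ethyl cinnamate. Allow about three weeks, and validate these starting conditions on spare blocks.

1. Select areas on H&E, avoiding heavy pigment, and punch cores once diagnostic needs are met.
2. Melt the wax at 60 to 65°C, give three xylene changes over a day, and wash in methanol.
3. Delipidate overnight in 2:1 dichloromethane:methanol in a fume hood, then wash in methanol.
4. Bleach overnight in 5% hydrogen peroxide in methanol at 4°C, then rehydrate and wash in PBS.
5. Quench pigmented cores for three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash in PBS twice for an hour, then overnight.
6. Optimize retrieval for p63, the likelier marker to fail. Tris-EDTA at pH 9 for an hour at 80 to 90°C is an option, but heat can destroy cores, so also pilot 10 to 30% formic acid for three hours at room temperature. Wash well.
7. Permeabilize, then block, for one to two days each in PBS with 0.2% Triton and 10 to 20% DMSO, adding 5% donkey serum for blocking.
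8. Incubate with primaries from different species for seven days at 37°C with azide, starting near 1:100. Wash for a day or two.
9. Apply cross-adsorbed secondaries at 1:250 for five days, using 647 for p63 and 568 for keratin 8. Wash again.
10. Dehydrate through graded ethanol with three absolute changes, then clear overnight in cinnamate. Ship dark at room temperature in full glass vials, having confirmed that the facility accepts this solvent.

The main habits to change are timing and detection. Minutes become hours or days, everything needs rocking, and without polymer amplification your slide dilutions won't transfer. Leave out hematoxylin and eosin marking, which interfere with fluorescence.

Peroxide reduces blood color, but hemosiderin and lipofuscin largely persist, so record an empty 488 channel to recognize autofluorescence. Copper usually follows staining on slides, but in cleared tissue that can dim the label. Applied beforehand, its effect should last through clearing. Results vary between labs, so compare signal and background in cores with and without it. Formalin pigment can be removed with alcoholic ammonia before retrieval.

Run benign and no-primary control cores, and during validation cut some across to check central staining against conventional IHC. Poor penetration mimics basal cell loss, so trust absent p63 only where benign glands at similar depth stain. If centers stay weak, use 1 mm cores.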